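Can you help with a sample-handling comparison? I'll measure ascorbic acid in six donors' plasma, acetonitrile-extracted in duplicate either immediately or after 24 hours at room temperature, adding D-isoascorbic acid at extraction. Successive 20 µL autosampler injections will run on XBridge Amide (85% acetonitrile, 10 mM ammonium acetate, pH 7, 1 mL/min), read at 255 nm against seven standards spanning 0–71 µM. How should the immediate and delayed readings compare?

Let's imagine we get the wrong difference despite a good calibration line. One route is carryover, with a fresh extract or the top standard inflating a depleted sample injected next. To add even 2 µM after the 71 µM standard, we'd need about 3% carryover. Ascorbate is small and very water-soluble, and with a working needle wash we'd expect roughly 0.1% or less. That won't hide a substantial loss, and a blank after the top standard would confirm it.

Could we instead lose ascorbate while extracts wait in the autosampler? Some may oxidise, but isoascorbate behaves similarly, so the ratio largely compensates. We'd need strongly unequal losses to erase the storage effect, which is unlikely with each donor's pair handled alike after extraction. Because we add the internal standard at extraction, it doesn't correct away the preceding 24 hours, when ascorbate oxidises to dehydroascorbic acid, which barely absorbs at 255 nm.

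So we should see clearly lower readings in the delayed samples across the donors. Fresh plasma will typically contain tens of µM, and as a rough estimate we could lose anything from a third to nearly all of it, depending on anticoagulant, donor and temperature.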